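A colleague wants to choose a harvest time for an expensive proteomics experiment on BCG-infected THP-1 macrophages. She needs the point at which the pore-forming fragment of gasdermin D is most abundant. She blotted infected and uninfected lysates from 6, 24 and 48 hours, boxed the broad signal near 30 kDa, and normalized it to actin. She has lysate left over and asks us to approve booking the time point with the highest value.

Before booking, rerun the time course beside a lysate that shows where the pore-forming fragment migrates. Make it by giving differentiated THP-1 cells 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Load 20 µg per lane on a 12% Bis-Tris gel, run it far enough to separate bands 1–2 kDa apart, and keep the exposure short.

Her box may contain two gasdermin D fragments. Mycobacteria-infected THP-1 cells can produce a doublet at 30–32 kDa in which only the upper band matches the canonical fragment. A second antibody can recognize both, so it would not settle the matter. Pooling them inflates the value by 1 + lower/upper intensity. If that ratio changes over time, her apparent peak could fall on the wrong day.

Evidence for the doublet is limited, so let her own gel decide. She should measure only the band level with the reference, divide by actin, and rank the times again, logging any other band as unassigned. Then she can book the harvest.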